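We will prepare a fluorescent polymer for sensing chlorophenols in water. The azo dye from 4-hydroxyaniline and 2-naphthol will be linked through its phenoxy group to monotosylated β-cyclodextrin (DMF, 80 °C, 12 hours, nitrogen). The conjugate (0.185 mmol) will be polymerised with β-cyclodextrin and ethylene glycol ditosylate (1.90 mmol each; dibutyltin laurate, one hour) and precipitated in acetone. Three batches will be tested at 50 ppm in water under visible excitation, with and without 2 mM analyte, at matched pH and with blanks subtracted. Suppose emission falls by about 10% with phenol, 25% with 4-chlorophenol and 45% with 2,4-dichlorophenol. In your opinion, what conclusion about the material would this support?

My first question is whether the dye survives attachment and cross-linking unchanged. Alkylating its phenoxy group could shift the spectrum, and reaction at the naphthol hydroxyl could alter emission further. But these conditions should leave the azo linkage intact, and each measurement compares the finished material with itself, with and without analyte. An altered chromophore would matter if it abolished usable emission, which the supposed results exclude.

Could the decreases be optical artefacts? These phenols absorb in the ultraviolet, so even at 2 mM they should not appreciably screen visible excitation or emission. Matched pH deals with their differing acidities, and blanks cover background fluorescence.

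I then compare the sizes. The quenching corresponds to rough, single-point Stern–Volmer constants of 55, 170 and 410 per molar. Simple collisions with a dye living about a nanosecond would remove only a few percent at this concentration, so association seems more likely. The order also follows hydrophobicity, as I would expect for cyclodextrin inclusion, although it does not prove binding in the cavity.

I would conclude that the material is a working turn-off fluorescent probe for these phenols in water, with a graded preference of 2,4-dichlorophenol over 4-chlorophenol over phenol. That is a proof of concept at high concentration, since 2 mM dichlorophenol is about 330 mg/L. Claims of trace detection or selectivity in mixtures would need titrations and interference tests, while competition with adamantanecarboxylate would test the inclusion mechanism.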